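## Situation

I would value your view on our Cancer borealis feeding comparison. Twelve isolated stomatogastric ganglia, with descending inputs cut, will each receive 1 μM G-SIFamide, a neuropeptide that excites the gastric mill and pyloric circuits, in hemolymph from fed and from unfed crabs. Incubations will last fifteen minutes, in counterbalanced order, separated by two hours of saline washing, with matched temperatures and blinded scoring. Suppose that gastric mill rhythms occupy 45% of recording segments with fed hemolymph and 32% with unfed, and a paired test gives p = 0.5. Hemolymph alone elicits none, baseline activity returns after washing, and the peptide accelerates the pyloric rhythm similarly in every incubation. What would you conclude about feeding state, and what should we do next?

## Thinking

A difference of 13 percentage points with p = 0.5 in twelve pairs implies, for a paired t test, a standard error near 19 and a confidence interval from roughly −28 to +54. Large feeding effects therefore remain possible. More revealingly, the within-ganglion differences must have a standard deviation near 65 points. On a scale bounded by zero and one hundred, many ganglia must have responded strongly in one incubation and barely in the other, in both directions.

Stable differences between crabs cannot explain this, because pairing removes them. A ceiling in both conditions would give small differences. General deterioration or failed peptide delivery fits poorly with the recovered baseline and repeatable pyloric acceleration. Faster peptide breakdown in one hemolymph would push the differences mainly one way.

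A lasting effect of the first exposure survives these checks. Two hours should clear free peptide, but desensitization or priming can persist longer. A recovered baseline does not establish recovered gastric mill responsiveness, and speeding an ongoing pyloric rhythm is a different test from pushing a silent circuit over threshold. If first exposures gave about 68% and second exposures about 9%, or the reverse, counterbalancing would produce differences near +72 in one sequence and −46 in the other. That reproduces the mean and nearly all the scatter. Counterbalancing would have cancelled the bias while leaving the order effect in the error term.

This is a suspicion, since rhythms switching on randomly in an all-or-none fashion would give similar scatter. The existing recordings can distinguish the two, because only an order effect predicts that the strong response consistently occupies the same position.

The firm conclusion is that feeding state remains unresolved. The next step is to reanalyse the twelve pairs by incubation order, including a fed versus unfed comparison of first exposures alone, treated as exploratory at six per group. If order matters, the follow-up should give each ganglion a single peptide exposure in randomly assigned hemolymph. No more paired preparations should be added before that analysis.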